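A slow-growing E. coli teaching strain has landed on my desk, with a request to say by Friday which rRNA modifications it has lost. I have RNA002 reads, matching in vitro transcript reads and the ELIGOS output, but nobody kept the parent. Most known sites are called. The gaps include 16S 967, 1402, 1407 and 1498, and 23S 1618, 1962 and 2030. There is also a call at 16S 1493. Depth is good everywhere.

Listing seven losses would assume that a normal strain shows all seven. What would it actually show? Without the parent, I'll provisionally use the usual pattern. Reports differ between labs, so I should check it by running a related wild type through our pipeline.

The m5C sites at 967, 1407 and 1962 are usually silent, as are m4Cm1402 and m6A1618. I'll mark them undetermined. The m3U1498 signal can sit five bases upstream, which probably explains 1493.

That leaves m6A2030. Sharing A1618's chemistry doesn't excuse it, because wild type normally gives this call. I'll scan 2025 to 2035, starting with an odds ratio of at least 2.5 and an adjusted P of at most 0.00001. Then I'll compare raw errors. Agreement with the transcript would support loss. A higher rate will need the wild-type run to separate partial methylation from a narrowly missed threshold.

If the window is empty, Friday's report will name A2030 as a candidate for reduced RlmJ methylation. I'll request sequencing of rlmJ and its promoter, plus oligonucleotide mass spectrometry for confirmation.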